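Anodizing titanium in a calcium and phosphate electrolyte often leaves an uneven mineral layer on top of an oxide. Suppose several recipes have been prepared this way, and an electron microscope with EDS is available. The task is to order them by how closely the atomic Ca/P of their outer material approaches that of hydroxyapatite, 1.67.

The natural first move is to measure from above. However, quantification assumes a flat, homogeneous volume, and these coatings are rough and layered. Write face-on ratio = section ratio + d. Since d varies between coatings and can reach about 0.5, rankings can flip. A polished cross-section restores flatness and separates depths. Therefore, scan at least three lines across it and rank by mean Ca divided by mean P, in atomic percent, over the outermost 2 µm, excluding resin, voids and inner oxide. Supporting evidence is slim, so verify the order by diffraction.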